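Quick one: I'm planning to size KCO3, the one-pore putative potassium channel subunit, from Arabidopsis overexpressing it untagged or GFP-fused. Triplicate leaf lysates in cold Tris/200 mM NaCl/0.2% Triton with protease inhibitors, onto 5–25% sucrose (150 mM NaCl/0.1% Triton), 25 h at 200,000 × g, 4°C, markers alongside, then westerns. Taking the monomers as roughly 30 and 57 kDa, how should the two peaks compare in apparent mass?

Let's start with what the markers assume. Gradient sizing was built around compact, soluble proteins of similar density, whereas we have a membrane protein wearing a Triton belt. That belt may weigh tens of kilodaltons, but Triton is only slightly denser than the sucrose solution, so it adds little sedimenting force, and its drag offsets some of that. Both constructs should carry similar belts. We might get shifted apparent masses and a somewhat compressed ratio, but hardly enough to hide a near doubling of protein mass.

Next, could potassium-free buffer split a tetramer? Ions in the selectivity filter do stabilize some potassium channels, but that matters most under heat or harsh detergent. We have cold, mild conditions, with helix contacts holding the subunits together, so wholesale dissociation is unlikely. It would also have to affect the two constructs differently to upset our comparison, and their pores are identical.

How many subunits should we count? One pore domain suggests four, provided KCO3 builds a conventional channel. But it is essentially a tandem-pore TPK relative that has lost one pore domain, and TPKs dimerize. Losing that domain need not create a tetramer interface, so dimers are the better bet.

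We should therefore see the GFP fusion sediment farther, at roughly twice the apparent mass, since 57/30 is 1.9. Most likely the peaks will be near 60 and 115 kDa. Tetramers would give about 120 and 230 kDa, so we need the marker positions to read the subunit number.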